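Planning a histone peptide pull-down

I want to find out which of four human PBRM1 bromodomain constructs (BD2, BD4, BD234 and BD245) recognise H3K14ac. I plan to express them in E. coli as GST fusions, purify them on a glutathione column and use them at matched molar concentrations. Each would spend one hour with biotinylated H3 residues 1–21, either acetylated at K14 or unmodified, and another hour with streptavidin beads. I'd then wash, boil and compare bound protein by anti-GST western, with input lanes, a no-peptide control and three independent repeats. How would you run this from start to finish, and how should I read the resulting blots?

The decisive comparison is each construct on acetylated versus unmodified peptide, where tag, protein and beads are identical. GST dimerisation could strengthen retention by bridging neighbouring peptides, but it cannot create an acetyl preference. It would mislead only if unmodified binding approached saturation, which is unlikely with weak bromodomain interactions and would show on the blot. Obstruction by a linked N-terminal tag is also unlikely, and avidity mostly helps these complexes survive washing.

Between constructs, errors cancel less well. Larger fusions transfer differently, may contain truncated products and carry more binding sites. Comparing each full-length band with its own input handles the blotting difference, although recovery still does not measure affinity.

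To run it, express at about 18°C overnight, purify with nuclease treatment and a high-salt wash, dialyse away glutathione, and match full-length protein concentrations. Reasonable starting conditions are 0.5 to 1 µM protein and 1 µg of C-terminally biotinylated peptide in 300 µl of 50 mM Tris pH 7.5, 150 mM NaCl and 0.05% NP-40. Include GST alone and save input. Incubate for an hour at 4°C, then another hour with blocked beads whose capacity exceeds the peptide added. Wash three times, quickly and cold, then boil. Run 1 to 5% input, no-peptide, unmodified and K14ac samples together, avoiding saturated exposures.

The design should answer the question. Reproducible K14ac enrichment over both controls indicates recognition, equal peptide bands above bead background indicate acetyl-independent binding, and a strong no-peptide band indicates sticking or aggregation. Blank lanes mean no detectable binding under these conditions. BD2 and the two constructs containing it are the likeliest positives, with BD4 alone probably weaker. Stronger multidomain bands would show better retention, while claims about affinity or cooperativity would need solution measurements with untagged proteins.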